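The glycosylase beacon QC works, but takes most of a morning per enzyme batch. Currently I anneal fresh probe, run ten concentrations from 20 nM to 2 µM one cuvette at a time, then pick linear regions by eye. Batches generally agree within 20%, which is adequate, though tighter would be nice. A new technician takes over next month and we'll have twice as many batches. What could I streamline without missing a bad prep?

I'd replace the full titration with two probe concentrations, run alongside a reference enzyme batch. Routine QC only needs to show that a prep behaves like a good one. Use your existing curves to pick one concentration at about a third of Km and another at five times Km or more. The high point tracks active enzyme, while the ratio between them flags altered substrate binding.

Anneal one large lot of probe, check it against fresh material, and freeze single-use aliquots in the dark. Store single-use aliquots of a good enzyme batch at −80 °C too. Overlap old and new lots whenever you replace either.

If you have a plate reader, run both concentrations in triplicate at fixed temperature, gain and protein concentration, starting with a multichannel pipette. Several batches should take under an hour. With cuvettes only, use duplicates and group batches so that they share the reference runs.

Include a no-enzyme blank, a half-enzyme reaction to confirm that the rate halves, and a matching beacon without the lesion. That last control matters most, because contaminating nuclease also opens the beacon and can make a dirty prep look excellent.

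Replace fitting by eye with a locked spreadsheet that uses a fixed window, chosen from old traces to fall after mixing and below 10% conversion. Together with normalising to the reference, this may tighten your agreement. Adding 0.1 mg/mL BSA to the enzyme diluent also helps by limiting adsorption.

As starting limits, pass batches within 25% of the reference at both concentrations, with lesion-free signal below 5% of the lesion rate. Repeat failures once from a fresh dilution, then use the full titration to investigate. Chart the reference's raw rate as well, so its decline cannot hide weak batches.

Before handover, reanalyse old runs using just those two concentrations to confirm that the verdicts hold. Then have the technician test a good prep, a half-strength one and a nuclease-spiked one blind, which checks both the method and the training.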